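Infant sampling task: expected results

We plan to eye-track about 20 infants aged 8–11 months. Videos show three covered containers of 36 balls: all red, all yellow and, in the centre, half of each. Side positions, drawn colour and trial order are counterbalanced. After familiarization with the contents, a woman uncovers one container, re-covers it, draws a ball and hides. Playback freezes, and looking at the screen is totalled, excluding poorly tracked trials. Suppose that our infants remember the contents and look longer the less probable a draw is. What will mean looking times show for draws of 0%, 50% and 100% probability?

The three trial types arise in a simple way. A ball matching a single-colour container is a 100% draw, either colour from the mixed container is a 50% draw, and a ball of the colour absent from a single-colour container is a 0% draw. Infants who remember the contents and look longer at less probable outcomes should order these accordingly, unless another influence is strong enough to rearrange them.

One candidate is a preference for a container's appearance. This cannot explain a difference between 0% and 100% draws, because both use the same red and yellow containers, with side and drawn colour counterbalanced. The 50% draw is more exposed, since it always comes from the central, mixed container. However, the containers are covered when looking is timed, and the measure is looking at the whole screen. Interest in the mixture would have to outlast its covering and add more time than the gap between an ordinary and an impossible outcome. A small carryover is possible, but one large enough to change the order is unlikely.

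Tracking loss is another candidate, because it shortens recorded looking, and exclusions could remove some trials with restless infants. The frozen scenes are very similar and their order is counterbalanced, so this should mainly lower the totals and add noise without favouring one probability.

Under the stated assumption, mean looking should therefore be longest after 0% draws, intermediate after 50% draws and shortest after 100% draws. The steps need not be equal. A 50% draw is unremarkable, whereas a 0% draw contradicts the remembered contents, so the middle mean may lie nearer the 100% mean. With about 20 infants, the contrast between 0% and 100% should be clearest, while the smaller step may not be statistically resolved.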